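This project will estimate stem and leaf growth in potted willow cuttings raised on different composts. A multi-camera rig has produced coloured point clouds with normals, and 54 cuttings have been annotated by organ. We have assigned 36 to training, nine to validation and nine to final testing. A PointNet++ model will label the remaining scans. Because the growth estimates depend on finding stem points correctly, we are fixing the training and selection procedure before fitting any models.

The main tuning variable will be coordinate jitter, searched far beyond the rig's error. Realistic noise barely moves organs and probably lets a network memorise so few cuttings. Noise that obliterates their outlines can be worth around 15 points of stem F1, though we cannot assume this for willow.

Clouds will be normalised to unit height, with normals calculated before any perturbation. Every training load will add new, independent, unclipped Gaussian noise to each coordinate, with standard deviation 0, 0.02, 0.04, 0.08 or 0.12. Colours, normals, labels and all evaluation clouds will remain intact. No level will be excluded for looking implausible.

Each level will be run with three seeds. Our criterion will be mean validation stem F1, as the class average can mask stem improvements. We will add higher levels if scores are still increasing, then adopt a value inside the plateau, counting gaps up to 0.03 as ties. We will check that validation loss no longer rises before opening the test set.

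Any coordinates-only model will get a separate search including smaller values, since strong noise might damage it.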